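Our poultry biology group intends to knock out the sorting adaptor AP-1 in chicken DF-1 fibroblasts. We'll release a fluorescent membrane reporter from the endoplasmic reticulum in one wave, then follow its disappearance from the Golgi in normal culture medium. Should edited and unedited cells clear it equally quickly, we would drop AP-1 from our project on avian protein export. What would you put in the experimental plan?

Add a comparison without microtubules. In HeLa cells, AP-1 loss hardly affects GPI-anchored cargo exit until microtubules are removed, when exit takes up to twice the control time. If chicken cells behave similarly, you would discard a real contributor.

Film both lines with and without 10 µM nocodazole, maintained from four hours before release. Include 100 µg/mL cycloheximide at release, outline every Golgi stack, and compare half-times from peak signal, provided treated controls still export.

If nocodazole widens the gap, or intact knockouts make excess tubules, keep AP-1, report both conditions and examine sorting. Otherwise, trust the normal-medium result.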